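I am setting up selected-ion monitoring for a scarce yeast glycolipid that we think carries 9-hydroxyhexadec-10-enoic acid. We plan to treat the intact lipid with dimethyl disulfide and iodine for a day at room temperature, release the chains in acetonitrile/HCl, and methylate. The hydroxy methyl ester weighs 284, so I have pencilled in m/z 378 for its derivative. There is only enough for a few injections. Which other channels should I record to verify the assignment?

Make m/z 314, 157 and 243 your main channels. Your allylic alcohol should initially give mostly the bis(methylthio) adduct, but the acid step destroys it, so monitoring 378 could suggest the chain is absent. Expect about 60% allylic mono(methylthio) compounds afterward, with roughly a tenth each of tris(methylthio) compounds and dienes.

The thioethers weigh 314 and come as two positional isomers. Each gives a fragment at 86 plus one group flanking the allylic unit, here 71 or 157. Compare both traces across the peak, and call it a mixture if they overlap. Give lower priority to the tris products at 408, with fragments at 131 and 217. Acetylating first will not rescue the adduct, since acetates give mainly those same thioethers even after four days.

These channels locate only the C9 to C11 unit. Reserve some lipid for hydrogenation over Adams' catalyst, then hydrolyze, acetylate and methylate. Alpha cleavage showing oxygen at C9 establishes the 10,11 bond. The yields are thinly documented, so run a standard in full scan first.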